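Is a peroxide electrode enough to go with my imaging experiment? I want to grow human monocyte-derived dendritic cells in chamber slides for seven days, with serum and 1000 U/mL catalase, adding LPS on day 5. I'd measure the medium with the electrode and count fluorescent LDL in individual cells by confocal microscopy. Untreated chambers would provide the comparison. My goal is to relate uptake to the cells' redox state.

In these cultures, oxidant readings outside and inside the cells go opposite ways. Expect about a third less H₂O₂ in the medium alongside an intracellular signal roughly 60% stronger, though the exact figure on a microscope will depend on your measurement. An electrode in the medium sees only the first change. My money is on the cells making more oxidant. That they do it to replace lost peroxide is just a hunch, since the enzyme or something in the bottle could instead be nudging them toward a macrophage-like state.

Keep the electrode, and image CellROX in the same chambers with fixed settings, in a channel separate from LDL. Compare within donors, and report it as an oxidant signal because it isn't peroxide-specific.

Internal oxidants help drive the high uptake, and MitoQ brings uptake down. To test that in your slides, give both treated and untreated chambers vehicle, 20 nM MitoQ or 10 µM diphenyleneiodonium, then look for signal and uptake falling together in viable cells on day 7. Add those chambers now.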